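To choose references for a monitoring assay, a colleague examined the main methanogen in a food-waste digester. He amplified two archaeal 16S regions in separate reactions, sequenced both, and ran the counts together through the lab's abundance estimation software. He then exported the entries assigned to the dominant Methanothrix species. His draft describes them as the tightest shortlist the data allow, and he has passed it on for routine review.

**Review:** The claim needs two more runs to support it. The software fits counts on the assumption that each reference contributes equally to the regions it amplifies. If one primer pair favors this methanogen, references predicted to amplify only with that pair can be added to soak up the excess. Miscalled bases can add close neighbors as well. Although combining helps on average, it is quite common for a species to be resolved better by one region.

Please reconstruct the full digester community from each region alone, using the original settings. For all three runs, include every group assigned to the target species, apportion each group's frequency equally among its references, and rescale so that these proportions, p, sum to one. Tabulate exp(−Σ p ln p), the effective number of candidates, and carry forward the list with the lowest value.

If a single region wins, inspect the combined result for unequal regional counts and references amplifying in only one region. Selecting the narrowest list is unproven as a rule, so verify its members against both read sets before designing the assay.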